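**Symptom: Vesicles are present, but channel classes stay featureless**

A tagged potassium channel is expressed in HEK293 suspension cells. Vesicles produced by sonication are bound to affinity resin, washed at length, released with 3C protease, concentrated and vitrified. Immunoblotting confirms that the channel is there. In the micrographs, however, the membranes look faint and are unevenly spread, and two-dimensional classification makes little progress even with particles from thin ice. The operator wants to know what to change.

**Likely cause:** Small material that survives washing, along with the added protease, is probably raising the background. It need not be visible as distinct particles. Centrifugal filtration is an unreliable cure because all species above the cutoff stay with the sample.

**Remedy:** Add size-exclusion chromatography and use the void fraction. Vesicles are excluded from the beads and so outrun smaller components, which can substantially improve both contrast and distribution.

1. Harvest about 1 litre of culture (20–25 g of cells). Sonicate in 50 mM HEPES pH 7.4, 300 mM KCl, and stay at 4 °C throughout.
2. Remove debris at 12,000g for 15 minutes. Pass the supernatant through a 0.8 µm filter and 10 ml of Q-Sepharose, retaining the unbound material.
3. Capture on affinity resin in 0.5 mM fluorinated fos-choline-8, which forms micelles only above about 3 mM. Wash extensively and elute by cleavage.
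4. Bring the volume to 0.5 ml with a 100 kDa regenerated-cellulose concentrator, then centrifuge at 10,000g for 2 minutes.
5. **Run the sample on a Superose 6 Increase 10/300 equilibrated with elution buffer, and take the void peak, normally at 8.5–9 ml.**
6. Use a 0.5 ml, 100 kDa concentrator to reach about 30 µl. Hold on ice and proceed without delay.
7. Glow-discharge R1.2/1.3 holey carbon grids, plain or coated with ultrathin carbon (15 mA, 30 seconds).
8. At 4 °C and 100% humidity, add 2.5 µl, pause 5 seconds, blot 2–5 seconds and plunge into liquid ethane. One application may be enough. Screen to choose the support and blot time.

**Verification:** Image pre-column and post-column samples at matching vesicle concentration and ice thickness, and assess contrast, spread and class averages. Retain the column unless the untreated sample does equally well. The UV trace cannot settle this, since scattering exaggerates the vesicle peak.

**Limits:** The benefit has only limited, qualitative support, the contaminants are unidentified, and the settings may not be optimal. Track your own losses, and inspect later fractions for very small vesicles if yield is low.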